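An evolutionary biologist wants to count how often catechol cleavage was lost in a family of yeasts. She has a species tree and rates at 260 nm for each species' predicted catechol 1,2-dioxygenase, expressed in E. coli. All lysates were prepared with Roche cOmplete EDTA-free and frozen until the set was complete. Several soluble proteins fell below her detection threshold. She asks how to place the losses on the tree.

Every inferred loss depends on an inactive score, so begin with how those scores arise. A protein scores inactive when A × R < T, where A is its native activity, R is the fraction retained through preparation and T is the threshold. A negative therefore shows only that A < T/R.

Her inhibitor cocktail can leave just a few percent of a yeast dioxygenase's activity, hiding an enzyme ten times above threshold. Freezing can drive R toward zero, making the bound useless. Only one enzyme underlies these warnings, and relatives may differ, so her tree could be mapping sensitivity to handling.

She must bring R near one before counting. For each negative, she should split fresh cells, lyse them cold with and without cocktail, and assay immediately, subtracting empty-vector rates. She should then dose some cocktail-free lysate at the original concentration and exposure time. Activity that emerges without cocktail and recedes with it changes the score to functional.

Persistent negatives remain unknown until iron loading, tags and other substrates have been checked. She can then reconstruct losses from the corrected scores.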